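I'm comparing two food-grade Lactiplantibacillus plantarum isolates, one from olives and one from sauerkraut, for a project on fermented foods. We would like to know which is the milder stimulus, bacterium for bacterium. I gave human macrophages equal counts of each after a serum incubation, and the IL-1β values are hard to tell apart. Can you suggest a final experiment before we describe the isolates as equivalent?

Make the final experiment a comparison at equal numbers inside the macrophages. An isolate that is engulfed readily but stimulates weakly can resemble one with the opposite properties.

Prepare a dilution series of each isolate, with and without serum treatment, and plate the inputs. Spin them onto the cells and allow half an hour for entry. Apply antibiotics for an hour, having confirmed that they kill both isolates. Wash, lyse and plate one set of wells. Keep another in antibiotics for later IL-1β and bacterial counts. Because rapidly killed lactobacilli will be missed by plating, also stain with one color before permeabilization and another afterward. Those bearing only the second color are internal.

Plot IL-1β against internal load separately for each serum condition, since opsonization can itself reduce release. Compare the isolates where their loads overlap. Avoid simply dividing cytokine by colonies, which assumes proportionality when external bacteria may also be signaling. If uptake, survival and release all agree, report no detectable difference at comparable load.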